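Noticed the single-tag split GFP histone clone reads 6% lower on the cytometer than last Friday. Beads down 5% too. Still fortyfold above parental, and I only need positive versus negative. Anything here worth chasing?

No, the beads dropped by essentially the same amount, so that's ordinary instrument variation. At fortyfold above parental, your positive versus negative call is unaffected. Keep gating against the same day's parental cells and carry on.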